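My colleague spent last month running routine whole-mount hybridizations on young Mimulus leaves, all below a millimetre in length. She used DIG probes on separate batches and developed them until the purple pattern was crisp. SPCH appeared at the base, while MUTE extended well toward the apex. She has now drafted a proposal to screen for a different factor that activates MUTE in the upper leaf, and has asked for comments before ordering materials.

The proposal depends on the upper leaf lacking SPCH, which these preparations cannot establish. Chromogenic staining can display a convincing basal domain while failing to reveal sparse apical cells. The familiar activator may therefore be present exactly where she is seeking a replacement.

I recommend postponing the order and detecting the same probes with fluorescent tyramide. Following peroxide quenching and blocking, she should apply mouse anti-DIG and an anti-mouse peroxidase conjugate, washing after each, then deposit Alexa Fluor 488 tyramide. Sense samples must remain dark. Two days of clearing in ClearSee with 1% Calcofluor White will let her assign granular signal to individual epidermal cells in confocal stacks spanning each leaf.

Separate batches will settle whether the territories overlap. Showing both transcripts in one cell would require a joint hybridization, preferably with DIG on SPCH and FITC on MUTE.

Hidden apical expression has little evidence behind it across species, so her own comparison must decide. Finding it would remove the proposal's main argument. Otherwise, she should still consider whether those cells expressed SPCH earlier.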